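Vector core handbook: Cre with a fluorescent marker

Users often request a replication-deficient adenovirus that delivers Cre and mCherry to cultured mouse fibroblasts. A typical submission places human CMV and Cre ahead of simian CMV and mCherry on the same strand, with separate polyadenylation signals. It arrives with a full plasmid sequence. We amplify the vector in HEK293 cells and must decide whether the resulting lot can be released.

Routine release relies on plasmid sequence, titre and fluorescence, yet a lot that has lost Cre can pass all three. The two CMV promoters can recombine at only about 61% identity, nearly eliminating Cre in three passages.

1. **Replace simian CMV with EF1α before rescue.** Keep the polyadenylation signals different. Unrelated promoters matter most, since distinct signals alone do not prevent deletion.
2. **Offer two single-cassette vectors if CMV is essential for both genes.** This removes the repeat. Titrate their ratio, and confirm that the user can accept cells receiving only one.
3. **Map the possible deletion.** It leaves one hybrid promoter driving mCherry, so select digests that distinguish this product and release Cre separately.
4. **Digest purified viral DNA from the release passage beside the plasmid.** New bands or a relatively faint Cre fragment indicate loss. Include redesigned vectors, because the supporting evidence covers few constructs.
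5. **Quantify Cre by qPCR.** Divide the viral Cre/backbone ratio by the plasmid ratio to obtain the maximum intact fraction. Rebuild after substantial loss, because red cells would often lack Cre.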